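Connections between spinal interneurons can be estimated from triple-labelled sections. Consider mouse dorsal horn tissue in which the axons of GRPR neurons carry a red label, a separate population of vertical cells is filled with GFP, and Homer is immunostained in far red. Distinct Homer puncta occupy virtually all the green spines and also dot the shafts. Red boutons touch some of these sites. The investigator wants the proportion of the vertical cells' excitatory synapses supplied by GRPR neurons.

Rejecting this count because it involves GRPR neurons would confuse the two sides of the synapse. Homer is weak at many synapses that GRPR neurons receive, and counting those calls for Cre-dependent PSD95-tagRFP. Here they supply the boutons, and the receiving cells' spines stain clearly, so ordinary Homer counting applies. With the red channel hidden, sample puncta within green spines and shafts throughout the dendritic field. Then reveal the axons and divide the number of puncta apposed to red boutons by the number sampled.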